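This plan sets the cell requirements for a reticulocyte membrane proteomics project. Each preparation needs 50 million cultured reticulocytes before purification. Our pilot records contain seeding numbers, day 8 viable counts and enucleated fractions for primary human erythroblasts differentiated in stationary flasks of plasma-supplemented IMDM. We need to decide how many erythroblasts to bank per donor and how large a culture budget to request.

Repeat the pilot with a human plasma-like medium (HPLM) arm before fixing the bank size. Even with plasma present, IMDM can restrict both cell number and enucleation, so a budget built on the current records could call for twice the necessary starting material, or more.

1. Prepare HPLM and IMDM, each with holo-transferrin at 500 µg/mL, erythropoietin at 3 U/mL and human serum at 2%. HPLM requires no further supplements.
2. Seed both equally from each of at least three donors, and replace the medium on days 3 and 6.
3. On day 8, count viable cells, leaving out free nuclei smaller than about 7 µm. Measure the CD235a-positive, DRAQ5-negative fraction and verify it on cytospins.
4. Compute Y = viable count × enucleated fraction ÷ erythroblasts seeded.
5. Using the base with the higher Y, bank 50 million ÷ Y erythroblasts per preparation, plus allowances for thawing losses and donor variation.

Costing will use our own measured Y because support for HPLM remains narrow. We will assume no savings during expansion or in bioreactors, where a benefit is unproven.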